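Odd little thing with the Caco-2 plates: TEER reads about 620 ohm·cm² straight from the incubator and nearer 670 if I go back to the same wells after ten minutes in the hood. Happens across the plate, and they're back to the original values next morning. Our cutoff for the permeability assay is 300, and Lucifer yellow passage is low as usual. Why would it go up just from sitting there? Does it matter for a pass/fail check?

That's almost certainly cooling, and it doesn't matter for your pass/fail check. Ions move more slowly through the medium and tight junctions as the temperature falls, raising resistance by roughly 2% per degree. Your 8% rise needs only about four degrees, which a plate easily loses in ten minutes in the hood.

Both readings are more than twice your cutoff and Lucifer yellow passage is low, so go ahead with the assay.

For borderline wells or before-and-after comparisons, read at a consistent time out of the incubator, or keep the plate on a 37 °C warmer, with the blank insert treated the same way.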